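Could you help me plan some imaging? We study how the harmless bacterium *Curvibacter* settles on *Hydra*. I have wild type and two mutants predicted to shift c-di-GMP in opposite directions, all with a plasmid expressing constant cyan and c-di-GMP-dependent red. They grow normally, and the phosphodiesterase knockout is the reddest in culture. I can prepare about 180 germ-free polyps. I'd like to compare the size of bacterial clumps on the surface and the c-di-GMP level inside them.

Your knockout being the reddest is the detail that matters, because it means that strain is making the most reporter. If the construct interferes with clumping, the knockout is likely to suffer most, and you could blame the mutation for it. You would lose both its true clump size and a usable c-di-GMP reading. Normal growth in culture does not settle what happens on a polyp, and cyan outlines would simply trace the disturbed clumps.

I would proceed as follows.

1. **Build a plain-label set.** Give each of the three strains constitutive GFP in place of the sensor. Colonize separate polyps with the six versions, using equal inocula and one imaging time.
2. **Measure size only in that set.** You might start with 40 polyps per GFP strain and 20 per sensor strain, although subtle differences will need more. Count polyps without clumps as zeros.
3. **Check each pair on the host.** Look at clump area, number and compactness, taking the knockout first. A well-behaved wild type cannot vouch for it.
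4. **Resolve disagreements.** Try constitutive mCherry in the affected strain. If it resembles GFP, the sensor is the outlier.
5. **Read the sensor where the pair agrees.** Draw outlines in cyan, subtract each channel's background, and divide red by cyan.
6. **Withhold the value where it does not.** Explain that the level on the polyp could not be measured reliably. Offer readings from culture and from *Hydra* medium under inoculation conditions, clearly identified as indirect.
7. **Test dependence another way.** Introduce a phosphodiesterase from another species into the sensor-free knockout. See whether clumping returns toward wild type compared with an empty-vector control.

This precaution comes from narrow, qualitative evidence in the squid symbiosis, and heavy expression has not been proved to be the cause. Step 3 will tell you whether it applies to your system. If all three strains agree, the sensor can do both jobs afterward.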